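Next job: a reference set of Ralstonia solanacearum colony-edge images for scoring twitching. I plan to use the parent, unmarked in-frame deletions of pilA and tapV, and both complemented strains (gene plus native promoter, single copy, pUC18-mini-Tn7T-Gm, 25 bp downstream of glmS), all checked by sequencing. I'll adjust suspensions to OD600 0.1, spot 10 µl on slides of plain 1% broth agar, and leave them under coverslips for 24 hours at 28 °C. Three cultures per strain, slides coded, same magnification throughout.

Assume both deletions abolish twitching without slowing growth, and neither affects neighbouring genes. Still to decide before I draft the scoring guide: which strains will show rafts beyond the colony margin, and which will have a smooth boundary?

Rafts form when cells extend and retract type IV pili, pulling themselves in groups across the agar ahead of the growing colony. Without twitching, the colony expands only as dividing cells push one another, which leaves a compact edge. Since both deletions are assumed to abolish twitching without affecting growth or neighbouring genes, the remaining question is whether complementation and the assay will show that difference faithfully.

One possible concern is that the mini-Tn7 insertion or its gentamicin marker could itself alter twitching. To mislead, it would have to restore movement without the missing gene, or suppress movement enough to hide a rescue. Neither is likely. The site downstream of glmS is intergenic and generally neutral, a resistance enzyme cannot substitute for pilin or TapV, and the plain agar imposes no antibiotic stress. A single copy under its native promoter should also give approximately normal expression. Small differences in raft extent would not change a present-or-absent score.

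Another is that swimming in the inoculum liquid could scatter cells and imitate a spreading edge. That would require a persistent film of free liquid, whereas 1% agar is too firm for swimming through the gel and should absorb a 10 µl spot. Letting the spot soak in before adding the coverslip, and keeping the slides humid, is sufficient. Passively scattered cells would also look different from organized rafts connected to the margin.

The parent, the complemented pilA strain and the complemented tapV strain should all show rafts and irregular projections beyond the colony margin. The pilA and tapV deletion mutants should both have smooth, sharply defined boundaries without rafts. The scoring guide can be drafted on that basis, with the parent as the positive reference and the pilA deletion as the negative reference.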